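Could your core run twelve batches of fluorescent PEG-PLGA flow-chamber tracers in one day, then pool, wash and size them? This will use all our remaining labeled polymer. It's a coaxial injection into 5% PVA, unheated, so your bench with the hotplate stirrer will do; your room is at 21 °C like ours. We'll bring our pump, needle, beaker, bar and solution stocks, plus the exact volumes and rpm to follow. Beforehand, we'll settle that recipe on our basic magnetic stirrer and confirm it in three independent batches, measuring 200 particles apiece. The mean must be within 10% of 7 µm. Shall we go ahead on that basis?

Measuring 200 particles from each of three batches registers the size produced by one recipe on one stirrer. It is meant to predict the size of twelve batches made on another. For that to hold, the solutions, injection, temperature, vessel geometry and flow past the needle must all carry over.

Most of these do. The same stocks preserve viscosity and interfacial tension, while the same pump, needle, beaker, bar and volumes preserve injection and geometry. Both rooms are at 21 °C and the heater stays off, so there is little reason to expect different evaporation. Sampling is also adequate: even with a 30% spread in diameter, 200 particles give a standard error near 2% of the mean.

The remaining link is that the same rpm setting produces the same flow. A basic stirrer's dial may only approximate motor speed, and even a digital display does not report what the bar is doing. A hotplate stirrer can have a different magnet at a different distance below the beaker, so in viscous 5% PVA the bar may wobble or lose coupling on one unit and run smoothly on the other. Three successful batches on the original stirrer cannot reveal either difference.

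This matters because stirring helps detach and break the droplets that harden into particles. If diameter varies roughly inversely with speed, a 15% speed mismatch could alone carry the mean outside 6.3 to 7.7 µm. The dependence could be weaker if the coaxial needle largely sets droplet size, but that has not been shown. Since sizing comes after pooling, any shared offset would appear only once all the labeled polymer was spent.

The run should therefore go ahead with one change: make the three planned confirmation batches on the core's hotplate stirrer, which requires no additional polymer. If their means fall within range, run the twelve on that unit at that setting. If they miss, adjust the speed there, upward for oversized particles and downward for undersized ones, and reconfirm before committing the rest.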